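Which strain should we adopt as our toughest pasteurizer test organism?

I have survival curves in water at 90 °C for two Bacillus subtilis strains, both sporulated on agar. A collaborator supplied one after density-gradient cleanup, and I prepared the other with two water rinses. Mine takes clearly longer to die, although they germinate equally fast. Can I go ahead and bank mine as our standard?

You cannot rank them yet. Rinsed spores survive wet heat better than gradient-cleaned spores even from a single harvest, especially on agar, so your strain's advantage could come from its preparation. Grow at least two harvests of each and clean them all exactly as you will for pasteurizer testing. Match counts, storage and preheating, then compare times to your target reduction at the working temperature in the working liquid. Bank the slower-dying strain and specify its cleanup too. Few strains have been examined, so no dependable adjustment can rescue your current curves.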